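Staining for glucocerebrosidase is meant to reveal whether brain tissue lacks this enzyme. In one inherited dementia, however, the mature form declines while an incompletely processed form accumulates. An antibody that binds both can show little change, because the gain offsets the loss.

Measuring the stored lipid Gb3 is meant to rank treatments in mice with Fabry disease. In kidney, its hydroxylated forms barely respond, so including them makes different treatments look alike. In both assays, a sum obscures the component that matters.

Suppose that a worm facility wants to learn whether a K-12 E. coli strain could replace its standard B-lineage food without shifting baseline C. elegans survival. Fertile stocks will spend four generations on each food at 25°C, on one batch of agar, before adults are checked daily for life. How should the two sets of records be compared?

A survival test is a sum over ages, and is open to both dilution and cancellation. Under these conditions, diet mostly changes mortality before about day 10 of adulthood. Later ages with equal mortality act like the resistant lipid, and any late reversal acts like the accumulating enzyme. The customary logrank test could therefore pass foods that differ by 15% in mean lifespan.

Specify beforehand a generalized Wilcoxon test, which emphasizes early deaths. Run the foods side by side, ideally in at least five trials, stratify by trial, and report logrank as well. Neither p-value establishes equivalence. Approve the replacement only if the confidence interval for the difference in Kaplan-Meier means lies within a margin chosen in advance.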